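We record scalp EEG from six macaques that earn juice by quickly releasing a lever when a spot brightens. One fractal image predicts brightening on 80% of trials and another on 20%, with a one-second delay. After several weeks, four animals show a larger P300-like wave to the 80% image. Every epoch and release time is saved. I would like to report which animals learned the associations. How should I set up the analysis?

A monkey may know an image well and only sometimes get ready on seeing it. If the wave follows that readiness, your other two animals could simply be relaxed performers. The essential job is to vary image and speed separately.

1. Attach a release time to every image followed by a correctly detected brightening. Keep early and late training apart. Since monkeys cannot report the rule, group them using separate choice trials between the images.

2. Extract mean posterior P300 amplitude and the central contingent negative variation, which indicates preparation. The human windows are about 300–600 and 600–900 ms respectively. Adapt them to your waveforms, ending both before brightening.

3. Equate speed. Within each animal, give every 20% trial an unused 80% partner whose release time is within 5 ms, taking the candidate closest in the session. Average the 80% minus 20% amplitudes. Repeat at 10 and 15 ms.

4. Fix the image. Sort each animal's 80% trials into thirds by release time, pair fastest-third with slowest-third trials, and average fast minus slow amplitudes.

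5. Set both results beside the ordinary subtraction, with confidence intervals that group trials by animal. Explore other latencies with cluster-based permutation tests, although six animals give little power.

6. Inspect leftover speed differences and each monkey's pair count. Matching needs overlapping release times and favours animals that disregard the images. Scarce 20% targets also make individual scores shaky. Rerun without any cross-animal pairs, and use animals that fail the choice test as an alertness control.

If the difference disappears at equal speed but returns between fast and slow trials, report it as cue use and judge learning from choices. Persistence at all three tolerances supports image sensitivity beyond speed. Neither outcome proves causation, and a faint knowledge signal could escape detection. Human findings are limited and mixed, so verify the pattern in your monkeys.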